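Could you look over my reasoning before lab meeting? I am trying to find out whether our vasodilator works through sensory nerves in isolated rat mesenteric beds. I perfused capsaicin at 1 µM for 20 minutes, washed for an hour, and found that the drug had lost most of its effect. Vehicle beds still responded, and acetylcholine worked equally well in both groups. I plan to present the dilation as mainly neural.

Calling it neural could credit nerves with lost endothelial nitric oxide (NO). The neuropeptide CGRP, released by capsaicin, can nearly abolish stimulated NO within an hour while prostanoids keep acetylcholine looking normal. That evidence comes from one laboratory, so check companion beds. Compare 100 nM acetylcholine after capsaicin and vehicle, using both 10 µM indomethacin and sodium-substituted 70 mM KCl to isolate NO. Then retest your drug at matched phenylephrine tone with indomethacin plus 100 µM nitro-L-arginine, given for at least 45 minutes. If capsaicin still reduces relaxation, nerves are supported. Until then, say "capsaicin-sensitive."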